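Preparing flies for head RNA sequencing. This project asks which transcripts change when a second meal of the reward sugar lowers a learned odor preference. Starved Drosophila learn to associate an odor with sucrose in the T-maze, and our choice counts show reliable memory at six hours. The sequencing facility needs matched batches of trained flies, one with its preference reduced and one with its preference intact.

1. Three hours after training, give five minutes on dried sucrose paper in housing-type agar vials. Sugar in maze tubes leaves memory intact, so you would sequence two batches that both remember. Vials work even after vial training, so changing context is not the explanation.
2. Add no odor, because a novel odor protects the memory.
3. Give controls plain paper in matching vials to equalize handling.
4. Return both batches to sugar-free agar. Confirm reduced preference in siblings at six hours before sequencing, since the evidence comes from one laboratory.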